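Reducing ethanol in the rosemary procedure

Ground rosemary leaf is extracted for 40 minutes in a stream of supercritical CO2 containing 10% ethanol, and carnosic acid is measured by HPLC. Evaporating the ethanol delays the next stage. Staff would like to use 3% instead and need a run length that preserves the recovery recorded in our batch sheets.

1. Run both ethanol levels for at least 80 minutes, changing vials every 10 minutes. Less ethanol can reduce the attainable yield as well as the speed, so the batch sheets cannot supply the new duration.
2. Assay against standards that cover the dilute final vials, since these determine whether waiting pays.
3. Plot cumulative milligrams per gram of leaf, Y, against F = flow × time / leaf mass. Avoid scaling each run to its own total, which conceals unequal plateaus.
4. Fit Y = A × (1 − exp(−kF)) with a separate plateau A and rate constant k for each level. This matters most, because borrowing the 10% plateau assumes that everything lost is recoverable.
5. Judge the extension from the 3% curve. If it is nearly flat by 40 minutes, expect only about a tenth more by 80. If it keeps climbing, use the measured gain, which may almost close the gap.
6. Re-extract the spent leaf with 10% ethanol. Published experience is mixed, and fresh carnosic acid shows directly that your leaf was not exhausted.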